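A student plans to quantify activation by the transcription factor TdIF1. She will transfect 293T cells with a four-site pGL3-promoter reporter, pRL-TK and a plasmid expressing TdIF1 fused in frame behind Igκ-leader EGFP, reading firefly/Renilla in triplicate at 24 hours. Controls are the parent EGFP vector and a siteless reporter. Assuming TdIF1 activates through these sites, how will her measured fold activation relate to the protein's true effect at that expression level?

I first want to know where this protein ends up. An Igκ leader is a secretion signal, so it directs the nascent chain into the endoplasmic reticulum, with EGFP and TdIF1 following. The fusion will be secreted or retained in that pathway, where TdIF1's nuclear localisation signal cannot reach the import machinery. Only a small fraction that escapes targeting could reach the reporter.

Would the controls cancel that? The parent vector makes secreted EGFP, and the siteless reporter tests site dependence, but neither restores missing nuclear protein. Renilla corrects for transfection. If the fusion misfolds and stresses the ER more than EGFP does, it could even shift the ratio nonspecifically.

I also wonder whether EGFP's bulk hinders DNA or partner binding. It might, but many transcription factors tolerate it, and any effect is minor beside being in the wrong compartment.

I therefore expect a fold activation near 1, greatly underestimating what the same amount of nuclear TdIF1 would do, even if the cells fluoresce and a blot shows expression. She should reclone without the leader, use a matching leaderless control, confirm nuclear localisation, and compare untagged or small-tagged TdIF1 before quantifying activation.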